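About three subunits in four of human UDP-glucose dehydrogenase, as purified from E. coli, carry a bacterial metabolite. I read that it survives salt washes and dialysis, holding the enzyme inactive and causing a lag that looks intrinsic. Alkaline borate removes it. The general point I take is that a tightly binding state can remain occupied in a supposedly ligand-free control.

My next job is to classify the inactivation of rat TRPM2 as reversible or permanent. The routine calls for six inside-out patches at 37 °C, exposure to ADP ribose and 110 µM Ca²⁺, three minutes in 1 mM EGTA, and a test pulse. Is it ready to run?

My inactivated channel could be that inactive enzyme, with Ca²⁺ for the metabolite and EGTA for the inadequate dialysis. I might then record a ligand's lingering effect as an intrinsic inability to recover. One difference matters: my wash itself provides about 1 nM Ca²⁺, so I need a lower concentration rather than a single stripping step.

The routine needs another arm. Human TRPM2 stays inactivated in EGTA, probably by trapping Ca²⁺, and partly recovers at low picomolar levels. I can only suspect this for rat channels, since zebrafish ones recover in EGTA. After the first test pulse, I'll give the same patch three minutes in 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, pH 7.1, free of Mg²⁺ and ADP ribose. I'll keep both pulses to 1–2 s. If trapping is responsible, current should return only after CDTA.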